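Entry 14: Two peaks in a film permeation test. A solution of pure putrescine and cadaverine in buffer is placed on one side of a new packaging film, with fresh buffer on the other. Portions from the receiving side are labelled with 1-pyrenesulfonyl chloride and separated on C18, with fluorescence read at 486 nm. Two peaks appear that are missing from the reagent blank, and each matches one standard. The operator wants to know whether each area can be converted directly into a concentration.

Yes. Use one peak and one calibration line for each compound.

This reagent calls for extra work when histamine is present. Fully labelled histamine can appear as three well separated fluorescent peaks of the same mass, and the last can run into the back of cadaverine. Those peaks then have to be located with a histamine standard and their areas added.

This cell, however, was filled with only putrescine, cadaverine and buffer. Both amines are linear and give a single product when fully labelled, so two peaks is the right count. There is no histamine to inflate the cadaverine area and nothing to add together.

Proceed as usual:

1. Prepare standards in the receiving buffer and label them alongside the samples.
2. Fit area against concentration for each amine.
3. Calculate concentration as (sample area − intercept) / slope, and multiply by any dilution factor.
4. Confirm that the samples lie within the calibrated range and that an independently prepared check solution reads correctly.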